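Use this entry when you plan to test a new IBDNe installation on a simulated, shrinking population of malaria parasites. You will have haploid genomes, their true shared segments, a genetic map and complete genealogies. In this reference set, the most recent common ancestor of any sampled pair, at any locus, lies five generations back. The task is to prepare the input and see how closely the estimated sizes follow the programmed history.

The more recent a common ancestor is, the longer the shared segments tend to be. Segments under 1.5 generations old therefore survive even a 4 cM cutoff. In simulated P. falciparum declines, they account for part of a false dip near generation 20, and dropping them greatly lessens it. Labs report differing results, so test that effect yourself in any set containing them.

1. Read the youngest segment age from the genealogies, which real samples would lack. Here it is five generations, so an age filter would remove nothing.
2. Keep every genome, because pruning would sacrifice data when there are no immediate relatives to exclude.
3. Apply the usual 2 cM minimum, because raising it can widen intervals or depress older estimates.
4. Plot the estimate against the programmed history. If a dip appears, examine the estimator and sampling, since this input contains neither calling errors nor immediate relatives.
5. Record the run without age filtering as the installation's test result, because the standard procedure is right for this set.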